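Can groups that finish alike have differed along the way? In immunized mice, transferring many ovalbumin-specific helper T cells raises the share carrying a gut-homing receptor in gut-draining lymph nodes on day three. Nobody knows why. By day five, large and small transfers look alike. Any short-lived difference can escape a sample taken after it has passed.

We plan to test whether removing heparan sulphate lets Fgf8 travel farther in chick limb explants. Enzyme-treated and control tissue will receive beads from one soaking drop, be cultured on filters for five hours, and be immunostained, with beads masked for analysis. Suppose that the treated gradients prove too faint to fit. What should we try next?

Like the day-five sample, this lone harvest could fall after the effect has gone. Enzyme treatment corresponds to transfer size, and tissue Fgf8 to the receptor-bearing share, so we might wrongly conclude that little protein ever spread.

Beads add a complication, because equal loading doesn't guarantee equal supply later. In heparanase-treated mouse forebrain, bead signal roughly halves by four hours, while an initially stronger gradient almost disappears. In limb this is only a suspicion, so test it before amplifying the stain.

1. Fix both groups in parallel at one, two and five hours.
2. Measure a thin band just inside each bead's edge at a shared, unsaturated exposure, subtracting blank-bead background.
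3. Compare bead signals before gradients.
4. If they diverge, report the depletion and judge the tissue from earlier times when they match.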